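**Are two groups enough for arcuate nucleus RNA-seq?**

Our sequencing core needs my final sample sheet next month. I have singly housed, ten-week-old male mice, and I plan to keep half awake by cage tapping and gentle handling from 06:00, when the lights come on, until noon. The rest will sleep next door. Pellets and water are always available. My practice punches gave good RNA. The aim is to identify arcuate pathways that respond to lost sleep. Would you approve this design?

**Best answer**

I would wait for food and weight measurements. The arcuate nucleus senses energy status, and your protocol can take about 5% off a mouse's weight despite those pellets. Intake can be anywhere from unchanged to more than double. Findings differ among laboratories, so establish what happens in yours.

1. Pilot both conditions with chow, measuring consumption corrected for spillage. Weigh every mouse at noon on two baseline days and after treatment. Express the change relative to its own noon mean, so the daily weight rhythm does not mislead you.
2. If deprived mice eat more, match intake or withhold food from both groups. Check weight regardless, because they could still be in deficit.
3. If they lose weight, sequence three groups: fed sleepers, fed deprived mice, and sleepers without chow from 06:00 to noon. This is the crucial change, since pair-feeding alone cannot reproduce a deficit when intake is already equal. Use home cages with water, and collect at noon without refeeding.
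4. Pilot that fast, adjusting the restriction until the weight losses agree. Record sleep, because hungry mice may stay awake.
5. Approximate the shortfall by fitting hourly baseline data to intake = a + b × minutes awake. Predict intake for each deprivation hour, then sum predicted minus observed intake. This does not measure energy expenditure.
6. If weight falls, also consider deprived mice given palatable or supplemental food, alongside sleepers on that diet. Confirm that it prevents the loss.
7. Contrast deprived mice directly with both the fed and the fasted sleepers. Prioritise pathways that differ from both and persist with supplementation. Those reproduced by fasting may be metabolic.
8. Assay corticosterone, which both fasting and deprivation raise. Handling stress remains uncontrolled, and any recovery samples may also reflect rebound feeding.

Weight matching and supplementation are reasoned controls awaiting validation, and how much the deficit contributes to hypothalamic expression is untested.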